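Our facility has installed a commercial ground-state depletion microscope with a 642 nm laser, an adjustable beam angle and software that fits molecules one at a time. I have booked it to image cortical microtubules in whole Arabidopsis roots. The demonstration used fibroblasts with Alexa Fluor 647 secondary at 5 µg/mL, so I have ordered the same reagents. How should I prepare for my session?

Bring roots stained with about a hundredth as much secondary. Your instrument depends on isolated blinks, just as any dSTORM setup does. Root walls restrict TIRF, and the deeper beam you need excites dye outside the focal plane. At 5 µg/mL, that glow and simultaneous emitters within bundles can erase the filaments from your reconstruction.

Fix, digest the walls lightly, and quench for 20 minutes in 1 mg/mL sodium borohydride. Leave the primary near 1 µg/mL. Divide the roots among 0.02, 0.04, 0.1 and 0.4 µg/mL Alexa Fluor 647 F(ab')2 for three hours at 37°C, then wash and postfix.

Set the beam just below the critical angle and take 20,000-30,000 frames near 20 Hz, with beads to track drift. Compare precision using an estimate that includes background, and adopt the most precise condition whose filaments remain unbroken, probably 0.04-0.1 µg/mL.

That range has limited support and has not suited every lab, so spend your first booking checking it.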